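A test ester releases a fluorescent product when certain fungal enzymes cleave it. Adding their usual partner, glutathione, accelerates some but silences others, probably by competing for space. Screening only with glutathione therefore misses working enzymes.

The repair enzyme APE1 cuts DNA sites lacking a base, yet peptide-bearing sites seem resistant in standard buffer. For reasons unknown, they yield slowly in low magnesium at mildly acidic pH. In each assay, one uniform condition makes something present look absent.

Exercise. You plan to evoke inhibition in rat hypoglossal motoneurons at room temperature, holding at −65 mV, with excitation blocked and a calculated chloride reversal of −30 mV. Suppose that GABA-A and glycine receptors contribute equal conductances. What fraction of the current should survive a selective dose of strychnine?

Solution. Both receptors face one voltage, which, like the additive or buffer, may conceal one response. Half survives only if their reversals match. In cochlear nucleus neurons these can differ by 10–15 mV, falling up to about 30 mV below prediction. If glycine reversed here at −45 mV and GABA at −60 mV, only a fifth would survive, falsely suggesting glycine dominance.

That unexplained separation is inconsistently reported, so treat it as a possibility to check in motoneurons. For each cell, plot current against corrected voltage from −105 to +15 mV, before and after strychnine. Subtract for glycine, read both zero crossings, and compare slope conductances at −60 mV.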